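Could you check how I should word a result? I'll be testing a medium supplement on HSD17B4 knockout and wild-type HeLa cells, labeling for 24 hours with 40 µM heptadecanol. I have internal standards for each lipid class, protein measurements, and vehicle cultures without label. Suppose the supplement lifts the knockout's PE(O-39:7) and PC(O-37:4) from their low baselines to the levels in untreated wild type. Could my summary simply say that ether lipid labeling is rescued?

Set each marker in the treated knockout beside its own untreated baseline and beside untreated wild type. In the case you describe, both rise and both reach the normal level, so your sentence is right.

A single statement goes wrong when the classes disagree. Palmitate does this in HSD17B4 knockout HeLa cells, returning labeled ether phosphatidylethanolamine (PE) almost to normal with no change in labeled ether phosphatidylcholine (PC). It also depresses wild-type PC labeling considerably, with only a small drop in PE, so the PC gap shrinks even though the mutant has gained no PC. That outcome can only be called a rescue of ether PE. Yours would have real gains in both classes, measured against a reference that the supplement never touched.

Work up the samples in the ordinary way:

1. Label replicate cultures of both lines, with and without supplement, as planned. Carry the unlabeled vehicle cultures alongside them.
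2. Extract the lipids and measure PE(O-39:7) and PC(O-37:4) by LC-MS.
3. Divide the PE peak by the PE standard and the PC peak by the PC standard, then divide each by protein. This accounts for differences in recovery and in the amount of cells.
4. Subtract each marker's normalized abundance in the unlabeled cultures, leaving the signal due to heptadecanol.
5. Plot all four groups for each marker, showing the replicates. Readers can then compare the treated knockout with its baseline and with wild type under either condition.

With the readings you propose, there is no reason to restrict the claim to one class or to add experiments in search of a disagreement. Put the two plots side by side and write, "The supplement rescues ether lipid labeling in HSD17B4 knockout HeLa cells."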